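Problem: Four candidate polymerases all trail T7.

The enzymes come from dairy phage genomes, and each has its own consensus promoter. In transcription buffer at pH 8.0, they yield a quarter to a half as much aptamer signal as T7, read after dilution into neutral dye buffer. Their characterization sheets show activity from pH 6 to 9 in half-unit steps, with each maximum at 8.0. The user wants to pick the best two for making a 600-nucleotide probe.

A polymerase's yield in one buffer reflects both its capability and how well that buffer suits it. This distorts rankings when an untested enzyme peaks near pH 6.5, where it may be severalfold more productive than in T7 buffer. Here, the profiles already cover 6.5 and its neighbors, and all four enzymes peak at the assay pH. The lower yields can be taken as measured, and another acidic screen is unnecessary.

Proceed with the ordinary comparison.

1. Subtract the no-enzyme blank from each pH 8.0 reading and divide by the corrected T7 reading.
2. Order the candidates by their replicate means, carrying forward any that are too close to separate.
3. Transcribe the 600-nucleotide probe with the leaders, quantify the purified RNA and examine it on a denaturing gel. A short reporter cannot show whether an enzyme finishes a longer transcript.
4. Multiply total mass by the proportion that is full length, and keep the two enzymes with the highest values.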